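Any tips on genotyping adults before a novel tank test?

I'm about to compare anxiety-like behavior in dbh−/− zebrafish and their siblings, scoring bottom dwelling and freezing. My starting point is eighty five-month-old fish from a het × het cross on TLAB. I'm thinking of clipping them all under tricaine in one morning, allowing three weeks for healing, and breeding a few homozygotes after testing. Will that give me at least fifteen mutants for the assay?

Most people would mix the usual 0.16 mg/ml tricaine and run the whole tank through it, assuming that a mutant that develops normally will tolerate what its siblings do. You should have about twenty homozygotes, but that approach could leave you well short. Adult dbh−/− fish often die after clipping at that dose, and they survive 0.08 mg/ml. Admittedly this is anecdotal, it concerns a single allele on your background, and nobody knows the mechanism. The two doses mark the tolerated range only roughly, so don't assume something in between is safe.

Here is how I'd run it.

1. Use 0.08 mg/ml beginning with fish number one, because you won't know which are homozygous until afterward.

2. Make sure each animal has stopped responding before you cut. Whether half strength is sufficient for the siblings remains an open question, and this session is your check.

3. Clip promptly, handle gently and put each fish in its own numbered recovery tank.

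4. While you're still blind to genotype, note anesthetic depth, time exposed, recovery and any deaths.

5. Genotype every sample, including those from fish that die, and compare your notes across the three genotypes.

6. When you breed them, record deaths by genotype during and shortly after pairing. Homozygotes sometimes die then too, though the evidence is just as informal. If yours die more often than their siblings, first try maintaining the line through hets. Where you must breed homozygotes, keep spares and handle them as little as possible. Those precautions have yet to prove their worth.

If fish are too lightly anesthetized, or the deaths fall mainly among homozygotes, clip no more until your vet has reviewed the anesthetic and handling. If everyone goes under properly and the mutants live, go ahead with your assay and make 0.08 mg/ml your first choice for future mixed tanks.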